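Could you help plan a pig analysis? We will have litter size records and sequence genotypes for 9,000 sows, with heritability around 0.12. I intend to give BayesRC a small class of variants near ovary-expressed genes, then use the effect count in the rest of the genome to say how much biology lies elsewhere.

That count needs a baseline. In simulated cattle traits, BayesRC can fit thousands of tiny effects outside an annotation holding all the causal variants. The amount in pigs isn't established, so measure yours.

Simulate several traits on your sows' genotypes at your heritability, varying effect numbers and sizes but keeping every causal variant in the ovary class. Refit with unchanged settings. If your real outside count far exceeds the simulated ones, present the surplus as possible biology elsewhere. If they are similar, report that the counts leave the annotation's completeness unresolved.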